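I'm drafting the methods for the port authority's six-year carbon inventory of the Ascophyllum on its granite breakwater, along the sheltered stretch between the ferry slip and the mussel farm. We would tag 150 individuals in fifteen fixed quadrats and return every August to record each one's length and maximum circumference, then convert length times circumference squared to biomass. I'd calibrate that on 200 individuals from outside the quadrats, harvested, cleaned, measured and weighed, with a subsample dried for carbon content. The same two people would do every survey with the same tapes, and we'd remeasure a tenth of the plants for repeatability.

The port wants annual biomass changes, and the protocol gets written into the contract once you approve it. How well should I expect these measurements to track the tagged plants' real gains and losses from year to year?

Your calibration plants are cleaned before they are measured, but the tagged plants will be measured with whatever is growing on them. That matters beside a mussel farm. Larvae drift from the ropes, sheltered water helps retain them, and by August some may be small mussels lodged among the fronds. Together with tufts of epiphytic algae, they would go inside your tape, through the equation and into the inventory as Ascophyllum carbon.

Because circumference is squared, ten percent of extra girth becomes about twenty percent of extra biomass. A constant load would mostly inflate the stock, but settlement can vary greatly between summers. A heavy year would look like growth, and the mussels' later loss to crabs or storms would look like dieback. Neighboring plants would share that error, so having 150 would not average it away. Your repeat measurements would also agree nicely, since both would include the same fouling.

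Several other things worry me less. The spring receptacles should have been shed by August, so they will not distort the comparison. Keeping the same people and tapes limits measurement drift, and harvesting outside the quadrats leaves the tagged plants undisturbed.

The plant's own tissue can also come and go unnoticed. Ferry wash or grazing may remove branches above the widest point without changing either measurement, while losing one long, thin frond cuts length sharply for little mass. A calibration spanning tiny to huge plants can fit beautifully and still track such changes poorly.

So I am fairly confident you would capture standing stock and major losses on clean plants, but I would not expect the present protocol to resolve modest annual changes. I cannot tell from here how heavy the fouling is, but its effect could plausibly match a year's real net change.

Could you simply pick the mussels out? They attach by byssus threads, which can tie neighboring shoots together, so freeing a bundle risks tearing off the very tissue you are following. The survey would then cause real losses, concentrated in the heavy settlement years. We need a measurement that leaves the canopy alone.

The shoots already converge just above the holdfast, where a tape can pass around them without untangling anything. I would write the contract around length and basal circumference, taken at a fixed height of 2 to 3 cm above the holdfast. Measure the 200 calibration plants that way where they grow, then harvest, clean and weigh them, and fit biomass to those measurements. Keep your repeatability sample, and note any fouling at the tape each August.

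Expect a looser calibration, since the base says less about the branches above it, and some breakage will still go unseen. Promise the port changes in quadrat totals with their uncertainty, and make no claim to resolve small changes in single plants.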